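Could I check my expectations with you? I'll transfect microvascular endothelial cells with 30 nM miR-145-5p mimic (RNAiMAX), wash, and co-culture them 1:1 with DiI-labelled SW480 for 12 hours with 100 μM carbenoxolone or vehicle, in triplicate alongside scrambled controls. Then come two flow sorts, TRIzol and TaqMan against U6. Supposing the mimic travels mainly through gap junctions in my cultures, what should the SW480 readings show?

Let's start with the amounts. As a rough estimate, transfected donors carry thousands to tens of thousands of mimic copies each, while SW480 cells express very little miR-145, perhaps tens of copies or fewer. If a few percent crosses in 12 hours, we gain tens to hundreds of copies per recipient, which TaqMan should readily detect without the donors running short.

Could carbenoxolone change miR-145 by itself? Even a twofold shift in the recipients' low baseline would be small beside substantial transfer, and scrambled controls with and without drug would reveal it. In donors, the pool is overwhelmingly synthetic and loaded before treatment, so altered transcription hardly matters. To imitate blockade, the drug would have to destroy most of that pool, which we have no good reason to expect.

What about donors slipping through the sort? If two sorts leave roughly 0.1% contamination, we add about 0.1% of the donor signal, well below transfer of a few percent. That would raise the floor in both arms rather than create a drug-sensitive difference.

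So, on your premise, we should see miR-145-5p relative to U6 rise clearly in SW480 from the mimic plus vehicle cultures, plausibly tenfold or more over scrambled. Carbenoxolone at 100 μM acts within minutes, against hours of accumulation, so it should remove most of that rise. An 80 to 90% reduction, for example, would add about two to three cycles to ΔCt. Both scrambled groups should stay low, and a modest residual signal with the drug would fit incomplete blockade or minor transfer by other routes.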